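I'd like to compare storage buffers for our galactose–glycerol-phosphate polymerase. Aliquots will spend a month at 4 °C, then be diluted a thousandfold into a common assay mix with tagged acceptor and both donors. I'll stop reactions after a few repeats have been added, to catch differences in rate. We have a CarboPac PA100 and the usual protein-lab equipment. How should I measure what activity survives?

Buffer carryover is the obvious worry, but your thousandfold dilution should make it negligible.

Think instead about whether your readout can distinguish starting material from something only slightly changed. When different species behave alike in a separation, a mixture passes for a single substance. A phage stock can give one density band, for instance, while containing two phages that sequencing tells apart. Your column would merge short products with acceptor, so a buffer that preserved good activity could appear useless.

Although every repeat adds charge, galactose reduces retention on PA100 about as much as glycerol-phosphate increases it while chains are short. Five repeats or more can be nearly invisible. Use 25% polyacrylamide, after checking that known short products separate from acceptor. Quench at matched times, add an equal volume of 2 M sucrose, and load alongside fresh-enzyme, no-enzyme, no-acceptor and single-donor reactions. Stain with Alcian blue and silver, imaging first if your tag fluoresces. Rank the buffers by how far their acceptor-dependent ladders have progressed.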